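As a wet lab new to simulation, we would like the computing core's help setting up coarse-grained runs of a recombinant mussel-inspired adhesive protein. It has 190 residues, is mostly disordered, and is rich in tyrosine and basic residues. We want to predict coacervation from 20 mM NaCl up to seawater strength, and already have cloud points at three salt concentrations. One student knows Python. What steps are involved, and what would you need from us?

We would use slab simulations with one bead per residue, which give coexisting dense and dilute concentrations at each salt level. CALVADOS is a good starting point for your student because it runs through Python. Mpipi is worth comparing because it emphasizes the cation-pi contacts your protein probably relies on.

Please send the exact sequence including tags, any DOPA content, and your cloud points with protein concentration, pH, buffer and temperature. Above all, tell us whether salt promotes or suppresses clouding.

We would first check a single chain, then pack about 100 into a box roughly 20 × 20 × 200 nm. In some models, short-range attractions swamp electrostatics and hide salt effects, so we would compare low-salt critical temperatures with charges on and off. If they match although your cloud points shift, we would try strengthening the Coulomb term two- to fourfold. A highly charged protein may not need this.

Next come six salt concentrations from 20 to 600 mM, including your three, with three runs of 2 to 5 µs each, discarding about the first microsecond. Any tuning should use two cloud points, reserving the third as a test. Allow roughly one to three GPU days per run and six to eight weeks overall.

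Expect trends to be more reliable than absolute concentrations. These models treat salt only as screening, so they miss salting out and specific effects of magnesium or sulfate. An extra cloud point near 600 mM would anchor the least reliable end, and small atomistic runs could explore ion effects.

Meanwhile, your student can get a cluster account and run the CALVADOS slab example.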